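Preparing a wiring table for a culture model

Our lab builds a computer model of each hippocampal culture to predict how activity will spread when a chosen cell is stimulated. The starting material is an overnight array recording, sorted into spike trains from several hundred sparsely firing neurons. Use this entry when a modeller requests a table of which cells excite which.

Even among excitatory neurons, many pairs with the highest lagged mutual information or transfer entropy can be anticorrelated and mostly unconnected. Simple thresholding would give the model false pathways. Step 3 usually matters most.

1. Choose bins and lags in simulations resembling the culture, because the best settings vary. Try 5–10 ms initially. At 40–80 ms, count target firing in the same or next bin. If timing is precise and delays vary, scan lags with roughly 1 ms bins and take signs at each cross-correlation peak, since wrong lags can make real synapses negative. Simulate this too, as it is untested with the steps below.

2. Binarize the trains and tabulate source state against lagged target state. Multiply each information score by the sign of n11·n00 − n10·n01, where n counts each combination and 1 denotes firing. This distinguishes predicted spikes from predicted silence.

3. Plot unsigned score against correlation, record the tail's negative fraction, and keep only positive pairs. The yield at fixed precision can rise severalfold if negatives abound, but little otherwise. Negative pairs do not establish inhibition.

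4. Raise retained scores to the power that minimizes skewness, so extremes do not dominate the regression.

5. Calculate background as the source's mean outgoing score times the target's mean incoming score, omitting the pair itself. Regress scores on background and keep the residuals, which discounts general coordination.

6. Divide each residual by sqrt(max(v, median v)), where v is the product of the standard deviations of the source's outgoing and target's incoming residuals. This evens out variability, especially for coincidence counts.

7. Check each step and set the threshold by counting simulated connections inferred at fixed precision, such as 80%, because support comes from one simulated network design. Judge recovery against synapses whose target ever fired in the source's bin or the next.

8. Optionally, recover more by summing corrected, commonly scaled measures. Fit their weights at your bin width and test on separate simulations.

9. Label exported edges as candidates, and tell the modeller that inhibitory and unused synapses are missing.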